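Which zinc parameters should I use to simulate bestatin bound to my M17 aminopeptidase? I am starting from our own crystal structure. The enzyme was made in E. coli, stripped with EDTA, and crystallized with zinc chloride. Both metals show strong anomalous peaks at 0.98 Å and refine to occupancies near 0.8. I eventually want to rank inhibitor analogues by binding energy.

Establish the element before choosing parameters, because your rankings depend on it. Manganese from E. coli can persist through EDTA, and it would produce both those peaks and that occupancy when modelled as zinc. Check a back-soaked crystal's fluorescence for manganese (5.90 keV) and zinc (8.64 keV). Then compare anomalous maps from that crystal at 0.98 and 1.305 Å, using identical resolution limits. At the longer wavelength, zinc peaks shrink to about a fifth, whereas manganese peaks grow roughly 1.6-fold. Re-refine and parameterize whichever metal both measurements support.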